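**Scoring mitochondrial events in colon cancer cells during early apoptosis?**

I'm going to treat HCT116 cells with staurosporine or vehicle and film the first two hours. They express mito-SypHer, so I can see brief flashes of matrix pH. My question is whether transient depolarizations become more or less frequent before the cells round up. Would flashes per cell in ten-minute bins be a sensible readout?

**Best answer:** Image the potential dye TMRM at the same time. In mouse embryonic fibroblasts, staurosporine reduces the share of depolarizations that visibly flash, and knocking out the fusion protein OPA1 nearly eliminates flashes despite roughly normal depolarization rates. If HCT116 cells respond similarly, your curve could show a false decline. Not every lab sees the same thing, so test yours. Find a few dozen abrupt, reversible drops per condition from TMRM alone, then check each for a flash. Plot both depolarization frequency and the share that flash over time.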